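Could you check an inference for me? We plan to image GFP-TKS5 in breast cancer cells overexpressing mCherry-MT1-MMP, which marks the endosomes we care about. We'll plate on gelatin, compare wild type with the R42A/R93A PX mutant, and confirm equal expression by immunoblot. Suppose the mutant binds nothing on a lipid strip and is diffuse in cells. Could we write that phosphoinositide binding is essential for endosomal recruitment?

Your argument depends on the alteration having removed only the activity you assayed. Different activities often rely on the same piece of a protein, so they can fail together, and the one you had in mind gets blamed for everything. Virologists meet this with HIV integrase: mutations used to stop it binding RNA also stop it binding a host protein, so their defects can't be assigned to RNA alone.

Your shared piece is the PX domain, and its other activity is association with MT1-MMP, your marker. Neither the strip nor the immunoblot would reveal that loss, so a modest lipid contribution would look essential. You could conclude only that recruitment needs an intact domain.

Fortunately, the two functions separate in TKS5. R42A abolishes detectable lipid binding but keeps MT1-MMP association and most recruitment. R93A keeps most lipid binding but loses both association and recruitment. Make these single mutants, test each on strips and by co-immunoprecipitation with MT1-MMP, and measure fluorescence within segmented endosomes at matched expression. Once you have confirmed that R42A still associates, base your statement about lipids on that mutant.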